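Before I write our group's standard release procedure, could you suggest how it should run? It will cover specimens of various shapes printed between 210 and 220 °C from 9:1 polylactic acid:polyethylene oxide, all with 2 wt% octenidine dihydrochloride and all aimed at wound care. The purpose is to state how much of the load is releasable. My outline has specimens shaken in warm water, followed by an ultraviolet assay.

Build the procedure around 2 wt% Tween 20. With that surfactant present, these prints part with almost their entire octenidine load inside three days. In water they part with barely any, so your outline would make good specimens look inert.

Specify 20 g of Tween 20 dissolved in 980 g of water. Have the operator weigh matched specimens and shake each for 72 hours at 37 °C in 20 mL of Tween solution, water or a medium chosen to resemble the application. Absorbance can be read at 280 nm, provided each liquid has its own standards and a drug-free print as its blank. The fraction released is concentration multiplied by volume and divided by drug load, corrected for any aliquots removed.

Make the application medium compulsory. Release from this material into culture media reaches only a tenth or so at best, and how well Tween reflects a wound is still unresolved. On the results form, enter the Tween figure under releasable drug and give the application medium a line of its own.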